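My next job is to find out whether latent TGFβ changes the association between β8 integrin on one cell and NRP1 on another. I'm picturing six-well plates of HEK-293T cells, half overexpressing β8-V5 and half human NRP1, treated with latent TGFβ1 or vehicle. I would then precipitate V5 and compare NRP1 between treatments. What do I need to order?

I need rat Nrp1 plasmid and a human-specific antibody. Neighbouring NRP1 only shows up in these precipitates when the integrin cells carry Nrp1 too, so my sketch could give two blanks that I'd misread as no intercellular binding. With just unquantified blots of one pair behind that, I'll check by running integrin cells with and without rat Nrp1.

Both treatments get empty-vector neighbours for antibody specificity, and separately lysed, pooled populations for binding in the tube. I'll judge TGFβ's effect, per recovered integrin, only where co-culture gives a band and those controls don't.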